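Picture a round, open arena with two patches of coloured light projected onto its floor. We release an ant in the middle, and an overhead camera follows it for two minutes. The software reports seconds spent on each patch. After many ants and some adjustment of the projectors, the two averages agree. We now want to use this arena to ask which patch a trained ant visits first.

Those seconds accumulate in two stages: an ant arrives, and then it stays. If one patch keeps ants longer, evening out the totals tends to mean dimming it until it gets fewer first visits.

So tune the projectors on first visits, using the real test's duration. Try several intensity ratios, fit the share visiting one patch first against log ratio, and select one half. Whether ants show this conflict needs checking. At your original setting, count first visits and plot patch occupancy each second. If one patch leads early and the other late, the averages hid two biases.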